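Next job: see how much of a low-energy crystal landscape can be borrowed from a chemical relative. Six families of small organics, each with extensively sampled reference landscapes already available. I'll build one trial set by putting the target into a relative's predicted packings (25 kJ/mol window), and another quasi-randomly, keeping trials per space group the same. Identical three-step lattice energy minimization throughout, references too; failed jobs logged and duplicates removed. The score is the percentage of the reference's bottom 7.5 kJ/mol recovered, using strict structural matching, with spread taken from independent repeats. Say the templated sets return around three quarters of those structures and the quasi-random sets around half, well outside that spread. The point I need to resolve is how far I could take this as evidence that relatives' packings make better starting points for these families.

Let's ask what differs between the two arms. They have the same target, the same number of trials in each space group, the same minimization and the same matching rule. That leaves the starting geometries, which are what we want to test. Templating cannot win simply by getting more attempts or concentrating them in favourable space groups.

Could the references tilt the score? They would have to omit many low-energy structures that quasi-random starts find and templates miss. Reversing 75% against 50% that way would require an omitted set at least a quarter the size of the reference, even if the quasi-random arm found all of it and templating found none. With extensive sampling, that is implausible. If the references were themselves generated quasi-randomly, any method bias would tend to favour that arm.

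Could failures or duplicates create the gap? We count distinct, strictly matched structures, so repeated hits earn nothing. Failures are logged, so we can see whether templating helps by avoiding bad geometries or by reaching more useful minima. Either is a real advantage for a starting point, provided we count attempts consistently.

We might also object that the relative's packings already embody an expensive search. That matters for total cost when we begin a new family, but these landscapes already exist, and their cost doesn't change how well they work as starts.

So we can take this as good, direct evidence that relatives' packings are better starting points for these families. At the tested budget, they recover about 25 percentage points more of the bottom 7.5 kJ/mol, or about 1.5 times as many structures. We should show the results by family and keep the claim to this energy model, these space groups and similarly close relatives. Templating still misses about a quarter of the structures, so we would supplement it with quasi-random sampling when completeness matters.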